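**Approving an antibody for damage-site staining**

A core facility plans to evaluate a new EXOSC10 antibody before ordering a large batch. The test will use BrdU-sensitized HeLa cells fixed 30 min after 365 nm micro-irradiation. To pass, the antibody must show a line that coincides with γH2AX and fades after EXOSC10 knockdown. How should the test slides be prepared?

Expose both control and knockdown cells to 40 nM actinomycin D for 1 h before irradiation. Without this step a good antibody could fail, because EXOSC10 in HeLa cells crowds into nucleoli and its damage lines show poorly. Treatment sends the protein into the nucleoplasm and makes the lines pronounced. Avoid high doses, which inhibit RNA polymerase II and weaken recruitment. Include a vehicle slide to check that treatment leaves γH2AX no brighter. Approve the antibody for use with pretreatment if its lines follow γH2AX and fade on knockdown.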